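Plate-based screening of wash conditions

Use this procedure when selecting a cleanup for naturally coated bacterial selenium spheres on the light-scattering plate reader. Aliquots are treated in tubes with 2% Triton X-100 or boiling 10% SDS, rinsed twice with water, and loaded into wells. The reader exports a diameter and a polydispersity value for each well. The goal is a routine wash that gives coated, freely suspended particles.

1. Include untreated wells from every batch, because experience elsewhere is mixed and needs checking here.
2. Confirm dispersion by electron microscopy, since high polydispersity makes diameters unreliable. Mild Triton can aggregate spheres more than boiling SDS while sparing more of their lipid-rich coat.
3. Never use SDS wells as size standards. Outcomes conflict without explanation, from unchanged diameter to progressive growth with coat loss, even within a strain.
4. Before choosing, separately compare pellet lipid, protein and carbohydrate per dry milligram with untreated values, because the reader cannot measure stripping.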